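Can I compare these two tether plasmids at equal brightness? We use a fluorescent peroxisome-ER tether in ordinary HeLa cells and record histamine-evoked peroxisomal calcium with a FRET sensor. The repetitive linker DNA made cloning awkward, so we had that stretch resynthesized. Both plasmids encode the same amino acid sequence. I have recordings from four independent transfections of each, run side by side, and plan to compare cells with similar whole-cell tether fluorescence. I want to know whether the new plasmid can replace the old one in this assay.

Yes, your plan is sound.

Whole-cell brightness becomes a poor basis for matching when the linkers differ as proteins. A different linker can alter how much tether reaches peroxisomes and can move those peroxisomes within the cell, so a calcium difference need not reflect spacing. Native contacts can also make unequal tethers look alike. That kind of comparison calls for measuring targeting and position, and for testing with the native tether ACBD5 both intact and depleted.

Your plasmids, however, make the same protein. Recoding may change how much is produced, which brightness matching handles, but the tether has the same span and the same targeting signals. You have no need for a knockdown arm.

Choose a brightness range that both plasmids cover, using identical imaging settings. For each transfection, average the baseline ratio, the peak and the rise across cells in that range. Calculate the four paired differences between plasmids and their confidence interval. If the interval falls within the difference your assay can tolerate, switch plasmids and keep working in that brightness range.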